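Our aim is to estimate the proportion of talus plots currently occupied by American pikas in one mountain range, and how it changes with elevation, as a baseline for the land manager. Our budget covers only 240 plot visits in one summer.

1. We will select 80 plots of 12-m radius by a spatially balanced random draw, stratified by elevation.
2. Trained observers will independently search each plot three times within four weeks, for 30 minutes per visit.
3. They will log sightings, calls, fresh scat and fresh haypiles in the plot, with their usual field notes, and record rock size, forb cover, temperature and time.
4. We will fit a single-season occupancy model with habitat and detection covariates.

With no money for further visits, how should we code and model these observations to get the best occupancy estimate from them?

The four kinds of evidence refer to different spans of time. Which of them could be recorded in a plot that is empty now? Scat and hay can outlast their owner and be misjudged as fresh. A call is current, but could easily come from beyond a boundary only 12 m away. A standard model accepts all of these as true, so it risks inflating occupancy and blurring the elevation trend. Dropping scat would sacrifice much of our evidence for quiet residents.

To estimate those errors, we need some records that are practically certain. I would use fixed rules on the field notes, grading confident sightings and pellets still bound by fresh mucus as unambiguous, and calls, other scat and lone haypiles as ambiguous.

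I would then keep a binary record per sign and visit, with one occupancy state per plot and separate true and false detection probabilities for each sign, fixing false detection at zero for unambiguous records. With 80 plots, I would use few covariates beyond elevation and check sensitivity to priors, weighting strata by talus area for the overall estimate.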